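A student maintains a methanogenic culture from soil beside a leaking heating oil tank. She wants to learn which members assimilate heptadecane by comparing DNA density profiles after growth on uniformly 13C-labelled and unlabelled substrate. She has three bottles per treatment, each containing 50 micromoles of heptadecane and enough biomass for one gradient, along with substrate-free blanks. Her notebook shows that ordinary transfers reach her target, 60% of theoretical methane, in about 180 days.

She should harvest the two treatments at the same extent of degradation and be prepared for the labelled one to get there much later.

**Question 1. Why is day 180 an unsafe choice for all six bottles?**

That date comes entirely from unlabelled cultures. Although 13C ordinarily changes reaction rates by only a few percent, methanogenic growth on a fully labelled long-chain alkane can lag by many weeks. Her labelled bottles might therefore contain too little heavy DNA, and differences from the controls might merely reflect growth stage. The warning rests on a small amount of evidence with hexadecane and has no established explanation. For heptadecane it is a risk to plan around, and comparing her own two methane curves will show whether it applies.

**Question 2. How should she proceed if she can sample the gas throughout?**

Heptadecane yields at most 13 moles of methane per mole, so each bottle could produce 650 micromoles. At each reading, she subtracts the blank's methane and divides by 650. She harvests a treatment when this reaches 0.60, which is 390 micromoles of net methane, regardless of what the other treatment is doing. Her project calendar should leave about 360 days for the labelled set.

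**Question 3. What if she must commit to dates now, and how does she then identify the degraders?**

She gives each bottle its own date, sacrificing same-day replication. Multiplying 180 by 0.9, 1 and 1.15 puts the controls on days 162, 180 and 207. Multiplying by 1.05, 1.4 and 1.7 puts the labelled bottles on days 189, 252 and 306. These factors are practical estimates, to be replaced once she has labelled timings. Moving all three to one late date would be another gamble, since they might show no delay.

Before extracting DNA, she measures methane or remaining heptadecane in every bottle and pairs those with the most similar conversion. A credible degrader is enriched in the labelled bottle's heavy fractions relative to those of its partner. A bottle that has already plateaued gives weaker support, because cross-feeding passes 13C to other organisms.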